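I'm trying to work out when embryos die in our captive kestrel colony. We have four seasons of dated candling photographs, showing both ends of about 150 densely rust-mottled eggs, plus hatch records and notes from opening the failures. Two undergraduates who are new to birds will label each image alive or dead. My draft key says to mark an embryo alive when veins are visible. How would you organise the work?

Change the key first. Rust mottling can hide veins, so your students could label living embryos dead and place deaths too early.

Ask them instead how cleanly the bright air pocket meets the dark contents in the blunt-end view. They should enter alive for a clean, smooth line, not alive for a hazy transition, and unreadable for an inadequate image. When they hesitate, a solidly dark, clearly bounded shadow at the narrow end points toward life.

Next, follow your hatched eggs through time to find when that line becomes consistently clear. Haziness before then cannot date a death. Set aside eggs that never developed a growing shadow as possibly infertile.

Support for this approach comes from one other species, where it was used alongside other features, so run a pilot. Supply examples for each age, then have both students score different eggs with outcomes concealed. Calculate each student's proportion of living embryos called alive and dead embryos called dead, and kappa between the two. If they often miss deaths or disagree, get an experienced reader before estimating timing.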